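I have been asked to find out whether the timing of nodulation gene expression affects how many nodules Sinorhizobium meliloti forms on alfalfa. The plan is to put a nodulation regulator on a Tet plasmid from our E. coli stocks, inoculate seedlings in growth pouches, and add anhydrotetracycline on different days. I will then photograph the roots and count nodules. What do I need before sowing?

My schedule assumes silence until dosing, and E. coli cannot vouch for that. One Tet cassette regulated there hardly turns off in a Pseudomonas putida strain, despite low copy number. Other designs do switch in that species, and labs' findings conflict. For Sinorhizobium, I simply need to look, or all my dates could amount to one treatment.

I'll put GFP in this very plasmid and compare our strain, dosed and undosed, with empty-vector cells. I'll sow once I have a construct that stays near background until dosed and then turns bright.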